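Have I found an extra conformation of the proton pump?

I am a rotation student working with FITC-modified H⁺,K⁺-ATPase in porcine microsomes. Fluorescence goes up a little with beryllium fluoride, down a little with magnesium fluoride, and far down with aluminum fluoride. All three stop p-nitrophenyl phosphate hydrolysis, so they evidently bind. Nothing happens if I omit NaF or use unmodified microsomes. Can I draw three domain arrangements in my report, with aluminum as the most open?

The usual move is to order the analogs by fluorescence change, but that treats all lost light as protein movement. Aluminum fluoride can heavily quench FITC nonspecifically, dwarfing the genuine 7–8% responses. Your blanks never combine the label with the complex, and inhibition only demonstrates binding. Direct reaction with the dye is suspected, though unproven.

Drop that trace from your model, and use structural methods or radiolabeled antagonist binding for the aluminum state. You can look for the interference yourself by adding the full mixture to free dye and denatured labeled microsomes at constant pH. Do not subtract the result, as those dyes may respond differently.

What your comparison lacks is authentic E2P. Generate it with 5 mM MgCl₂ plus 5 mM phosphate, without potassium, at pH 7.0 and 37 °C. Alongside it, run 1 mM BeSO₄ plus 4 mM NaF, and 5 mM MgCl₂ plus 10 mM NaF. Wait at least seven half-times, adjust for dilution and drift, and compare 100 × (plateau − baseline)/baseline. Expect beryllium to follow E2P upward and magnesium fluoride to go the opposite way.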